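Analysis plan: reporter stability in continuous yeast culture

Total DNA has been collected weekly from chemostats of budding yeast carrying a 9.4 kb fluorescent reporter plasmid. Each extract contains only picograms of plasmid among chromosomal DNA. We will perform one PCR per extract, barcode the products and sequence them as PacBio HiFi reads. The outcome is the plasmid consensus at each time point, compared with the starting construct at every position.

We will amplify with PrimeSTAR GXL and inward-facing primers spanning 130 bp, because an outward pair would substitute oligo sequence for about 50 plasmid bases. With this polymerase, the short amplicon does not swamp the reaction. A 9.53 kb product, comprising the circle plus the overlap, should also accumulate and will be gel-purified. In each read, we will discard the terminal primers and score their sites from the internal copies. Since variant recovery at those sites has not been directly tested, mixed calls there will be verified with an independent amplicon.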